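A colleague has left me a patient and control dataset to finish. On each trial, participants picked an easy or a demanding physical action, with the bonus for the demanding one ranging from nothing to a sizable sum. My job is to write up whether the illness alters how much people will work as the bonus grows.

People who pick hard every time can be about three times as common among patients as controls. They can make patients seem more industrious for small bonuses and cover up the remaining patients' deficit for large ones. I would have left them to a mixed model, but its bell-shaped random effects may fit them badly. Instead I will count them per group, use Fisher's exact test, and report the comparison with and without them, remembering that removal itself pulls means down. Not every lab sees this imbalance, so I must check ours.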